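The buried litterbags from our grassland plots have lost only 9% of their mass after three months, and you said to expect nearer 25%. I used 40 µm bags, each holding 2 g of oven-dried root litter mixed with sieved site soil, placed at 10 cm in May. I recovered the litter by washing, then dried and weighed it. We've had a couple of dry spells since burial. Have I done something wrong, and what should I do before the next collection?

Probably not. A 9% loss is plausible for roots in a summer with dry spells, and 25% was too optimistic for those conditions. Before accepting the number, though, check for soil left on the washed litter. Just 0.32 g of it on a 2 g sample would turn a true 25% loss into 9%, and washing rarely gets roots clean.

Ashing will settle that in a day. Dry and weigh the recovered litter, burn it at 500 to 550 °C for about four hours, and weigh the ash. Do the same with unburied litter and calculate loss from the ash-free masses. If the recovered material has much more ash, soil was masking decomposition. Ash some site soil too, so you can correct for the organic matter it carries. If you want chemical analyses later, grind each sample and burn only part.

If the correction is small, the decay really was slow, with drought the likeliest cause. Compare the period with your rainfall or soil moisture records, and expect losses to pick up once the soil rewets. The 40 µm mesh also slows things by excluding most soil animals, so these bags will tend to lag behind published values from coarser ones. Neither is a reason to water or move them.

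Before the next collection, make up about five fresh bags with the same litter and soil, and put them straight through your recovery procedure. These will show how much mass handling alone adds or removes. Keep the washing time, sieve size and drying temperature the same throughout, pick out any fine live roots, and record soil moisture beside each bag you lift.

I would leave the remaining bags until about six months, after some sustained rain, and keep a set for twelve months. If you are short of bags, drop a date rather than reduce replication, since treatment differences will be easier to see once more mass has gone.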